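A clump of nuclei, still stuck to the dish but no longer green, is what a fluorescent reporter virus can leave after fusing and killing cells. I read that scoring by fluorescence calls these advanced infections uninfected.

I also read about blood analysers that recognise neutrophils by an enzyme they contain. Isolating the cells makes them release some, and the paler ones get recorded as monocytes. In both cases, what the cells go through removes the evidence used to identify them.

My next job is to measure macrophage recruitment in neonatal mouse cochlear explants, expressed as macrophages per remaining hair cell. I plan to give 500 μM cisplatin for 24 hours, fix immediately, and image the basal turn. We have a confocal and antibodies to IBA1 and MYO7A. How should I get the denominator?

MYO7A would be my green fluorescence or my enzyme, and cisplatin the insult that takes it away. Hair cells would drop out of the denominator, inflating the ratio even if no macrophage arrived. Unlike the fused cells, though, mine needn't be dying, so I can't simply add the dark ones to the dead.

At this dose and time, nearly all hair cells remain while MYO7A is barely detectable, probably because protein synthesis is inhibited. Staining returns almost fully after 24 hours without drug.

I'll add phalloidin and a nuclear dye, and take stacks from the bundles down through the supporting cell nuclei. Every bundle or cuticular plate above an intact nucleus goes into the denominator, however faint its MYO7A. I'll use side views to confirm that the nucleus lies in the hair cell layer, and report both cell counts per 100 μm.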